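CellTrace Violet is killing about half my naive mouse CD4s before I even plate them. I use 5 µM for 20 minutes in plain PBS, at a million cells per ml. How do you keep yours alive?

The likeliest problem is too much dye per cell in protein-free PBS. Your conditions are the standard ones, but they can be harsh on naive mouse T cells. I'd change these together:

- Stain at 5 to 10 million cells per ml in PBS with 0.1% BSA, shrinking the volume if cells are scarce.
- Use 2.5 µM for 10 minutes at 37°C in the dark. Add freshly diluted 2x dye to an equal volume of cells and mix immediately, so none meet concentrated stock.
- Quench with five volumes of warm medium containing 10% FBS for five minutes.
- Spin at 300 to 400 g for five minutes, wash once, and plate promptly in complete RPMI with 50 µM 2-mercaptoethanol.

On the next run, check viability straight after isolation, then compare a DMSO-only mock with 1, 2.5 and 5 µM dye. If death tracks the dose, take the lowest one that still resolves your divisions. If the mock dies too, look at time in PBS and handling. If viability is already below about 90% before staining, speed up the isolation and shorten or skip red cell lysis.

For any unstimulated wells, add IL-7 at around 5 ng/ml, since naive cells die off without it and you'll want them to mark the undivided peak.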